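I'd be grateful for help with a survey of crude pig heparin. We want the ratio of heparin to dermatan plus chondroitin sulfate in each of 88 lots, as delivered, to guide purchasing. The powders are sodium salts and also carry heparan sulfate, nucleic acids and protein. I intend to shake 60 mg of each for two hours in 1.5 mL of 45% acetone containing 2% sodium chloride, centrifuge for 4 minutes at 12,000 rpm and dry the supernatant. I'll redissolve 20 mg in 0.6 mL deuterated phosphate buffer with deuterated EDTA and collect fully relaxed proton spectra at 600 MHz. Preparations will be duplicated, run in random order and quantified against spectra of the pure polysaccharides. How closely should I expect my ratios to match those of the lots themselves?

The spectra can only describe what reaches the tube, so I need to ask whether the supernatant has the same composition as the powder. A four-minute spin at this speed would not sediment dissolved polysaccharide chains. In water, it would mostly remove debris, and I would not worry about it.

But this solvent is 45% acetone with 2% sodium chloride, or about 0.8 volumes of acetone per volume of brine. Those are conditions used to fractionate glycosaminoglycans by precipitation. Sodium ions screen the charges while acetone lowers the dielectric constant, and highly sulfated heparin generally comes out first, followed by dermatan sulfate and then chondroitin sulfate. At a loading of 40 mg/mL, I would expect much of the heparin to stay undissolved or form a gum, while a larger share of the other two dissolves. The centrifuge then removes the very component I want to measure.

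Could the loss be small enough to ignore? The recoveries would have to be nearly equal, which is unlikely in this solvent range. Purely as an illustration, recovering 20% of the heparin and 80% of the others turns a true ratio of 4 into 1. The bias will also vary with each lot's sulfation, chain length and composition, so I could not trust a single correction factor or even the ranking. Duplicates would reproduce the error, and pure reference spectra would not correct it. Taking 20 mg of residue could conceal the loss too, since the supernatant contributes up to 30 mg of salt.

I therefore expect ratios well below those of the lots, quite possibly by severalfold, and I would not purchase on them. I would omit the acetone extraction and dissolve 20 mg of each well-mixed powder directly in the deuterated phosphate and EDTA buffer, spinning out only insoluble debris. Running a few lots both ways, including their redissolved pellets, would show the size of the bias.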